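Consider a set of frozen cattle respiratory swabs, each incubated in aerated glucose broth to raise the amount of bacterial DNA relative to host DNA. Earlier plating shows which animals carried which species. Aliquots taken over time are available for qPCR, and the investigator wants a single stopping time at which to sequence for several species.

Stopping when total 16S flattens would understate late growers. The total is T(t) = Σ rᵢNᵢ(t), where Nᵢ counts genomes of species i and rᵢ is its 16S copies per genome. A species contributing 1% can triple while adding only 2% to T. Each target therefore needs its own assay, even one whose pure-culture requirements predict no growth. When most swabs lack it, the pooled median tracks background, so plot known positives separately. Harvest where those curves are jointly highest. Provisionally expect Histophilus somni to peak near 14 hours, against 10 for the total plateau, and check by sampling through at least 16.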